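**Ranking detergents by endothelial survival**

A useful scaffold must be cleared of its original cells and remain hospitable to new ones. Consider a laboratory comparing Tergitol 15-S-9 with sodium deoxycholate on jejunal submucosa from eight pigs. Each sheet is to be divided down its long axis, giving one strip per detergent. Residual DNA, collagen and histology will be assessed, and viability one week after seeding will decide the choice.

Sharing a donor does not make two strips equivalent. A long cut can separate the sheet's smooth region from its wrinkled one, where endothelial viability may be lower by roughly forty percentage points despite similar quality checks. The better detergent can thus lose because of the tissue it received.

Instead, cut along the visible texture boundary and allocate pieces of both regions randomly to both detergents. Calculate the detergent difference within each region, using pigs as replicates. The size of the regional gap rests on little evidence, so measure yours by comparing regions given the same detergent.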